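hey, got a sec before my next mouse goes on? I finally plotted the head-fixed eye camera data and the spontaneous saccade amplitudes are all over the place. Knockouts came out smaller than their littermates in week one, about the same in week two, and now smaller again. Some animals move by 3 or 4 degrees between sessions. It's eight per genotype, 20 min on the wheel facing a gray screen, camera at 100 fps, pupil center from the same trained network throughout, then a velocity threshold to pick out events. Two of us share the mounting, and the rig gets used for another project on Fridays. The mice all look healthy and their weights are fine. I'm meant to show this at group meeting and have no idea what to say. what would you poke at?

I'd poke at camera geometry first. With two people mounting and the rig borrowed on Fridays, changes in distance, angle or zoom could alter your pixels per degree. Pull one frame per session and compare the distance between the eye corners within each mouse. If it tracks amplitude, or jumps after Fridays or with the mounter, rescale each session by eye width and redetect. That fixes magnification, though angle changes need a proper calibration.

Next is detection. Shifts in focus or lighting make even the same network jitter, adding tiny false saccades. Overlay events on traces from your most discrepant sessions, and if they look wrong, drop low-confidence frames and set the threshold relative to noise. Gaps may clip saccades too, so if one genotype loses more frames, compare amplitudes with and without percent lost as a covariate. If the traces look clean, check arousal by comparing running and still periods separately.

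Before this mouse goes on, grab a frame with a ruler at the eye's position, mark the camera position and note who mounted. From now on, run littermate pairs on the same day with the same person.

At group meeting, show each mouse across sessions, labeled by genotype and mounter, and say that session variability is too large to call a genotype effect yet and you're checking calibration.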